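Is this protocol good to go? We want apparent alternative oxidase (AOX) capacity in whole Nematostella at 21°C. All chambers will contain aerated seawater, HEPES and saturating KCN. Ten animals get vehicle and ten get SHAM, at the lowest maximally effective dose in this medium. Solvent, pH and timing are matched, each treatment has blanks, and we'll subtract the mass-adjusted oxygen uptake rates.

Best answer: Vehicle minus inhibitor often makes me wary, because it gives a pathway's normal share only if other consumers carry on unchanged. In unstressed anemones, SHAM or cyanide alone can actually increase uptake. That varies between labs, and anyone hoping to calculate shares should check for it.

You, however, have cyanide in every chamber and are asking for capacity. Your subtraction is already rate(KCN) − rate(KCN + SHAM), the accepted comparison for that purpose. The cytochrome route is shut in both groups, and any extra flow driven through AOX belongs in the quantity you want. Go ahead as planned, and report the difference as apparent capacity.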